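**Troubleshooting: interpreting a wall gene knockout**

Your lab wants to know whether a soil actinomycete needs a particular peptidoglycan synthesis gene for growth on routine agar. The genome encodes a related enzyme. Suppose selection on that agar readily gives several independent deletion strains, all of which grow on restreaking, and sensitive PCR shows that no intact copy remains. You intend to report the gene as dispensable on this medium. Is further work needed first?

**Diagnosis.** The conclusion is sound.

**When selection can mislead.** Be suspicious when a wall gene knockout keeps failing while other deletions work, particularly if there is a candidate backup enzyme. In walled *Kitasatospora viridifaciens*, for example, *murG* deletions cannot be picked up by selection on routine maltose-yeast extract agar. They can be recovered on high-sucrose L-phase medium, and then grow and sporulate normally on the routine agar. Failed recovery can therefore make a dispensable gene look essential, and it justifies trying both media side by side.

**Why this case differs.** Your deletions arise on routine agar itself, so there is no missing mutant to account for. Their ready, independent recovery argues against a rare rescuing event, and the PCR excludes a retained copy of the gene. A second selection medium would add nothing to the claim you are making.

**Action.** Freeze the independent isolates, continue using your normal plates, and report the gene as dispensable for growth on that medium.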